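Whatever a sample absorbs or emits in my detection band, I am liable to credit to my target. Two things I've been reading make the point.

Dipicolinic acid from boiled spores is estimated by ultraviolet absorbance. A mutant almost without it can look normal, thanks to unidentified substances absorbing in the same place. Repeating the reading won't reveal that, but a selective terbium assay will.

In calcium imaging through mouse skull, running can bring a rise and fall in fluorescence unrelated to calcium. Blood absorbs the light, and narrowing vessels possibly explain the rise. The artifact has just the shape that a neuroscientist hopes for.

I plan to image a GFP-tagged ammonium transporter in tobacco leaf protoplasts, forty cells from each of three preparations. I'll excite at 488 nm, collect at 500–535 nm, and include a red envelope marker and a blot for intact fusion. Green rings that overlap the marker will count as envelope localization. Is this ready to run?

My chloroplasts stand in for the spore extract, and my ring for that convincing brain trace. I could get a reproducible envelope location with no GFP there at all. Neither marker nor blot identifies what is shining.

So it isn't ready. Chloroplast autofluorescence can outline the organelle at these settings, and chlorophyll's red peak doesn't protect me. I'll add GFP-free cells at identical power and gain, and measure lifetimes in the rim, the interior and a known GFP-labelled plasma membrane. GFP should be near 2–3 ns, with background usually shorter. If that instrument is unavailable, I'll unmix spectra against GFP and unlabelled chloroplasts. Marker overlap will count only for rings that I've first shown to be GFP.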